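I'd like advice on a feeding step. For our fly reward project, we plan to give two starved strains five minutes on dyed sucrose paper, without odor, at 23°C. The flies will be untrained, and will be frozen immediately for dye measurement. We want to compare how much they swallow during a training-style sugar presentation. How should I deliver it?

Offering a reward by itself raises the question of venue, because its influence on earlier learning can vary from place to place. To weaken an odor-sucrose memory, you would need housing-type agar vials with no added odor, whether training was in vials or in the maze. For unexplained reasons, sugar in the maze leaves that memory intact.

But this requires a memory to act on. Your flies have learned no association, and you are measuring only intake.

Use your ordinary sugar step in the maze. Line the training tubes with dyed sucrose paper, starve both strains equally, alternate their order, and freeze them at five minutes. There is no need for vial exposure here.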